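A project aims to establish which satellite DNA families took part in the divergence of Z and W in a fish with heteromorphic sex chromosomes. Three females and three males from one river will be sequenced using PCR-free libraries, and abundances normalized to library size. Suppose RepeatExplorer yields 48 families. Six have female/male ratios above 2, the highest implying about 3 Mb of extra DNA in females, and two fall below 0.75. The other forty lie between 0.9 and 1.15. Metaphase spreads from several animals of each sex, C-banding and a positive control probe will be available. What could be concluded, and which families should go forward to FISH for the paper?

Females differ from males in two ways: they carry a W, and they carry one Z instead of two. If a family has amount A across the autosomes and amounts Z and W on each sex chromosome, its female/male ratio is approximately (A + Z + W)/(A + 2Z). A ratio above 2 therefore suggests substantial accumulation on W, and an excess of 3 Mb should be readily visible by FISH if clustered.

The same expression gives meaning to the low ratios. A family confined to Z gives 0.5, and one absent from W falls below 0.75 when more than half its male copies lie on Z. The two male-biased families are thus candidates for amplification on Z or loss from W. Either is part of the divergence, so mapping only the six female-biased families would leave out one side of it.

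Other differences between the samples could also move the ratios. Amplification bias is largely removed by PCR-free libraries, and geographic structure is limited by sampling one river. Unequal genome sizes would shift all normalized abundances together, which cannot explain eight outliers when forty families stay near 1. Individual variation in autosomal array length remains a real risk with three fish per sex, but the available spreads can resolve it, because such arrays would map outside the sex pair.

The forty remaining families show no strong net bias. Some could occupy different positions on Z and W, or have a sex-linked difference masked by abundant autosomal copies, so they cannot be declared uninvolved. How large a difference could be hidden there? A family with 25 Mb on the autosomes, 0.5 Mb on Z and 2.5 Mb on W gives 28/26, or about 1.08, despite a fivefold enrichment on W. One with equal amounts on opposite arms of Z and W gives exactly 1, however many fish are sequenced. Neither need exist in this species, but both would be part of the divergence, and mapping only the outliers could never find them. Masking a large block requires many copies elsewhere, which makes the abundant families a sensible place to look.

The sequencing would therefore identify eight unconfirmed candidates and exclude none of the rest. Those eight should go forward with about eight highly or moderately abundant families from the forty, the even split being a matter of judgement. All sixteen should be hybridized to several animals of each sex and scored for arm and position as well as intensity. Any that consistently distinguishes Z from W can be reported as part of their differentiation, whatever its ratio, with the unmapped families described as untested.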